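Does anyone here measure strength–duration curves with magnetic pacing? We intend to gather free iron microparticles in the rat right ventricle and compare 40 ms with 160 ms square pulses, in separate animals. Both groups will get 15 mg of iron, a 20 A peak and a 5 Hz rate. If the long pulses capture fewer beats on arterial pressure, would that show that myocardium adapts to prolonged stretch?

Best answer: At a fixed rate, widening a pulse also narrows the pause after it. In any system that must return to its starting position, that can weaken the next stimulus before the target even receives it.

Your pause shrinks from 160 to 40 ms, and you should expect capture almost to disappear. The likely explanation is that the iron has no time to loosen, so it never hits the wall afresh. You would be crediting the tissue with adapting to impacts that it may never have felt.

Keep the field completely off for most of the cycle in every group, and tolerate the washout. At 5 Hz, that rules out your long pulse. Start with 40 ms on and 160 ms at measured zero. At slower rates, stay around 30–60 ms and put the extra time into the pause.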